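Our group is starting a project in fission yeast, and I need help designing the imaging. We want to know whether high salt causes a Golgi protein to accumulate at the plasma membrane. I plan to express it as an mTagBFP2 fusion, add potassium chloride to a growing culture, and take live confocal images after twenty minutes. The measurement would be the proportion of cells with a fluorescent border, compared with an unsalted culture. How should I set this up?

Design it so that the answer does not rest on the blue fusion alone. In live budding yeast, growing at mid-log in synthetic glucose at 30 °C, many mTagBFP2 fusions to internal organelle proteins can show a plasma membrane ring that appears in some experiments and not in others. The tag is probably responsible, though blue background from the wall, medium or mounting is possible. That does not establish the same behavior in salt-stressed fission yeast, but it is a risk to check, because it would look just like the result you are seeking.

1. Make a second strain with GFP in place of mTagBFP2. Keep the promoter, linker, tagged terminus and copy number the same, so that a difference between the strains is interpretable.
2. Confirm that both fusions give the expected Golgi pattern in untreated cells.
3. Grow both strains and the untagged parent in the same batch of medium. Split each into salted and unsalted portions, with equal timing and identical mounting.
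4. Image the two fusions side by side, holding the settings for each channel constant.
5. In any session where a blue border appears, image the parent in blue with the same treatment and settings. A parent imaged on a day without borders cannot tell you where they come from.
6. Repeat on several separate days. One day without borders would not clear the construct.
7. Score coded images, dividing bordered cells by total cells for each strain, treatment and day. Compare salted with unsalted within each day.

If the parent has the same border, treat it as background. If the parent is clean, the border probably depends on the construct, and you should turn to the GFP strain to interpret it. Report a border found only with mTagBFP2 as a probable tag artifact. Conclude that salt moves the protein only if it reproducibly increases surface signal from the GFP fusion too.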